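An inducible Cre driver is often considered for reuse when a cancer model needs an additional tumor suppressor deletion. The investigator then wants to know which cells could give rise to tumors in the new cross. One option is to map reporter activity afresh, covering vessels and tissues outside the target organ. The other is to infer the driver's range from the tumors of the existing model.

Fresh mapping is the better choice, since tumors reveal only those lineages that a particular genotype can transform. One GFAP-CreER line, active in rare skin endothelial cells, produces no cutaneous vascular lesions with Pten and Trp53 deleted. Remove Ptpn12 as well, and nearly every mouse develops angiosarcoma.

Give reporter mice the planned induction, keeping uninduced and Cre-negative controls. Co-stain skin and the target organ for CD31, then search vessel by vessel for reporter, confirming overlap by confocal microscopy. Labeling does not predict tumors, but even sparse endothelial recombination puts that lineage on the list of possible sources to monitor.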